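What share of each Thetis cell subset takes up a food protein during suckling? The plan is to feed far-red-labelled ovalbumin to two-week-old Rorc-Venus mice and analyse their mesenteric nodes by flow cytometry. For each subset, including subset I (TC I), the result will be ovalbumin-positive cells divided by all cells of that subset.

Define TC I without Venus. Among live singlets, ideally CD45-positive, discard cells expressing TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88, Ly6C or high Siglec-F, then keep MHC class II-high, NCAM1-positive cells.

The reason is that uptake is a weighted average. If f is the Venus-negative fraction:

Overall share = (1 − f) × share among Venus-positives + f × share among Venus-negatives.

For subsets II–IV, f is near zero, so Venus gating suffices. For TC I it is about 0.4–0.5, leaving nearly half unexamined. Calculate TC I uptake across the entire NCAM1 gate.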